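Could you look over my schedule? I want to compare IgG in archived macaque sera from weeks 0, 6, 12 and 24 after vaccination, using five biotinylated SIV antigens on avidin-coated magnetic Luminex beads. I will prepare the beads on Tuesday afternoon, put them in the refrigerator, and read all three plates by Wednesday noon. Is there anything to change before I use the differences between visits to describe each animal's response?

Your schedule is fine as it stands. Bead storage becomes a concern when one coupled batch spends weeks at 4°C. Signals for some SIV antigens can then climb while others sink, particularly with biotinylated antigens, and the movement can pass for a changing response.

Your sera span 24 weeks, but your beads will be less than a day old when the last plate is read. Refrigeration is adequate for that interval, so you have no need for frozen aliquots or a storage comparison.

1. Couple and block the beads on Tuesday, suspend them in your usual storage buffer, and leave them at 4°C away from light.
2. Thaw and dilute the sera on Wednesday morning.
3. Place all four visits from each animal on the same plate, so that differences between plates stay out of its time course.
4. Include your normal blanks, replicates and control serum on every plate.

Once the routine controls pass, go ahead and report the differences between visits as changes in antibody binding.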